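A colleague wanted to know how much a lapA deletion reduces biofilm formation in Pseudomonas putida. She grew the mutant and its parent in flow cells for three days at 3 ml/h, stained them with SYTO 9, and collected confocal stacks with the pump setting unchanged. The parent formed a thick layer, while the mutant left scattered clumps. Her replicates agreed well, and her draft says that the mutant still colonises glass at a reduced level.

That conclusion is premature. Such gentle flow can leave unattached cells lying on the glass, and SYTO 9 stains them alive or dead, so a severe defect can look partial in every replicate. She should repeat the experiment and flush all channels identically before imaging, at a faster rate that clears drifting cells from spare parent channels without tearing the biofilm. She should then restore the growth flow and stain with SYTO 9 and propidium iodide. Only clumps that stay put and are viable support her claim. For now, she has aggregates of untested attachment.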